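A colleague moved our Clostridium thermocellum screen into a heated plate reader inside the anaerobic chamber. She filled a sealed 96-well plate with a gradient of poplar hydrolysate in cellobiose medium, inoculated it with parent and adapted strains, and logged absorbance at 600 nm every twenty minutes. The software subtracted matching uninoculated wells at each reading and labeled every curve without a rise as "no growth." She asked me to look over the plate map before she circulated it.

Circulating this map could label growing wells as fully inhibited. Both parent and adapted cells can lighten poplar hydrolysate, even enough to make blank-subtracted values negative. Uninoculated wells miss that change, so the software can draw a horizontal curve where fading offsets a modest increase in cells. Frequent readings cannot separate the two.

I recommend rerunning with replicate plates to harvest just after inoculation and at later times. Mix each harvested well and read a fixed volume against water. Centrifuge that sample, then promptly read an equal volume of its clear supernatant in the same plate type. Start with enough culture to match the volumes, because liquid depth sets the path length. Subtract the supernatant value from the mixed value, and call growth when this difference increases beyond replicate noise.

Process the uninoculated wells too, to reveal precipitates and show how much darker their supernatants are. Little is established about the size of that gap. If it stays absent throughout, her original blanks suffice. Check ambiguous wells by counting cells, and attach the run's duration to every negative call.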